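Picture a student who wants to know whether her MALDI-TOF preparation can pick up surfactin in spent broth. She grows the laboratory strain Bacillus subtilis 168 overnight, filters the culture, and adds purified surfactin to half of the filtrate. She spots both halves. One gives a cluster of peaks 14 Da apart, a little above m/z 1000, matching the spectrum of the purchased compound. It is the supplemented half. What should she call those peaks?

A spectrum reports the molecules in the sample, whatever the genome promises. That causes trouble when we rely on a reference strain to supply its species' usual lipopeptide. Strain 168, for example, has the surfactin genes but a defective Sfp enzyme, so a production experiment would need a proven producer beside it. But notice where our student's surfactin came from. She pipetted it in. Nothing depends on the cells making it, and the untreated half supplies her blank. She should label the peaks as surfactin and conclude that her preparation detects it at that concentration.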